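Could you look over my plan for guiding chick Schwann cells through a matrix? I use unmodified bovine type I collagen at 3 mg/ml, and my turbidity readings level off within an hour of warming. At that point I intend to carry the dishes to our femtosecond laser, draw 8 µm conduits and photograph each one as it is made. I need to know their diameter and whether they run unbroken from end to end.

Put about a day between gelation and writing, keeping the dishes wet. Collagen can look fully set yet close over a laser-made cavity once the bubble inside collapses, so your photographs might record only temporary gas pockets.

The 24-hour figure rests on qualitative evidence for 4 mg/ml rat-tail collagen, and yours may differ. Draw identical conduits in gels aged, for example, 1, 24 and 48 hours. After all gas has gone, which can take two hours, measure them by confocal reflectance and perfuse 0.5 µm fluorescent beads. Adopt the earliest age that reliably gives open, bead-carrying conduits.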